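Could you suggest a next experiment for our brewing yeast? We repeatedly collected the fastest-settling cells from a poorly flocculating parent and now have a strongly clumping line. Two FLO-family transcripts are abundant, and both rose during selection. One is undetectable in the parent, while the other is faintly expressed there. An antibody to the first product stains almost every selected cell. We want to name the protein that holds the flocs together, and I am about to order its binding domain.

Order the binding domains of both proteins. If cells carry the two together, collecting flocs enriches both, even when only one sticks. A passenger can therefore be absent from the parent and coat nearly every selected cell, while the real adhesin is the one the parent expresses faintly.

Test both domains side by side for binding to yeast cells in calcium-containing buffer. Raise antibodies to each, then compare surface staining and inhibition of flocculation against an irrelevant antibody. Name the protein for which staining, binding and inhibition agree.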